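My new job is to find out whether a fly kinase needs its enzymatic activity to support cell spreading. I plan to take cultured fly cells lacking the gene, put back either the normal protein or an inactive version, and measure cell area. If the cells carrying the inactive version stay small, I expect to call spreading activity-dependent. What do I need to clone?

I need a second inactive substitution. In mammalian PKCα, equally inactive mutants behave differently in cells, probably because they bind ATP unequally, so one failed rescue could reflect losing something besides catalysis. Labs' results vary, and I must check my fly kinase myself.

I'll compare empty vector, wild type and both mutants, matching protein amounts near the endogenous level. Rescue by either mutant would make catalysis dispensable here, though overshooting wild type could signal a bypass. I'll clone both and give most weight to whichever has turnover and solubility like wild type after stimulation.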